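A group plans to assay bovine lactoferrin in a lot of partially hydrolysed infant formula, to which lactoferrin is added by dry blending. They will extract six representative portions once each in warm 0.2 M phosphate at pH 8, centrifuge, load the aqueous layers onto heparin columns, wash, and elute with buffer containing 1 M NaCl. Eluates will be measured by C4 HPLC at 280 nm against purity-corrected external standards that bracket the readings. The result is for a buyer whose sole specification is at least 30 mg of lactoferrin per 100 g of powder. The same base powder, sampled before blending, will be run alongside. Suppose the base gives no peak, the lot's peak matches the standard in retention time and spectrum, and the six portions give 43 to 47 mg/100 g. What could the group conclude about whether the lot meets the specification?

A minimum specification makes the direction of any error decisive. The lowest portion reads 43 mg/100 g, so for its true content to be below 30, the method would have to overstate it by more than 40%.

The external standards go straight onto the HPLC, while lactoferrin from the powder must first survive extraction, centrifugation and the heparin column. Some may remain with the fat or pellet, escape binding amid the phosphate and hydrolysate peptides, or fail to elute. With a single extraction and no spiked sample, that loss is unknown, and close agreement among portions cannot reveal it, since all six could lose the same share. Every such loss lowers the reading, however. At 80% recovery, for example, a result of 45 would correspond to about 56 mg/100 g, further above the limit.

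A false pass would require extra signal. Hydrolysed formula is rich in peptides that absorb at 280 nm, and some could bind heparin, but the same base powder gives no peak through the same procedure. Fragments of the added lactoferrin are also an unlikely source, because dry blending comes after hydrolysis, and the peak matches the standard in retention time and spectrum. Purity correction removes the inflation that an impure standard would cause, and bracketing avoids extrapolation. Differences in iron saturation can alter absorbance, but the usual acidic C4 mobile phase releases bound iron, and the effect would be too small to bridge this margin anyway.

Dry blending can leave rich and poor pockets, so one fortunate scoop would prove little. Here six representative portions lie within about 5% of 45, a scatter far smaller than their distance from the limit.

The group could therefore conclude with high confidence that the lot meets the specification. The figures should be reported as 43 to 47 mg/100 g, uncorrected for recovery. The true content may be higher, but measuring how much higher would not change the buyer's answer, and the assay can proceed without additions.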